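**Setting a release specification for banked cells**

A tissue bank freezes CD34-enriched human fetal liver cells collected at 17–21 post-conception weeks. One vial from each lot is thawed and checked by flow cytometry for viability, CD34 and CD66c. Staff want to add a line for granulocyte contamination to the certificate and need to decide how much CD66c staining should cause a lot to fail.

Do not reject lots on CD66c staining alone. At this age, liver CD34+ cells express it widely, as they do CD33, so a good preparation could be mostly positive. A limit borrowed from marrow would count wanted progenitors as granulocyte contamination.

Restain several lots, adding CD38, CD45RA, CD90 and CD49f. Block Fc receptors, set the boundary with a fetal fluorescence-minus-one control, and record how much of the CD34+CD38−CD45RA−CD90+CD49f+ stem cell gate is positive. Report CD66c separately for CD34+ and CD34− events. Existing evidence supplies no reference range, so build yours from these measurements.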